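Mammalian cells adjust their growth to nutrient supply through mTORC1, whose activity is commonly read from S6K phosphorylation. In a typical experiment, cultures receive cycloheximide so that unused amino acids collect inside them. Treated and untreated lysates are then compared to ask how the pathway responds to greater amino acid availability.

This comparison cannot isolate amino acids, because cycloheximide can also rapidly deplete NPRL2, part of the mTORC1 brake GATOR1. Its half-life is roughly 15 minutes when tagged and overexpressed, though native turnover and its contribution to activation remain uncertain. Deliver the nutrients directly instead. Follow 50 minutes of amino acid starvation with 10 minutes at normal concentrations, and compare phospho-T389/total S6K with starved controls. If translation has to be stopped, monitor NPRL2 over the first half hour. Unless amino acids and phosphorylation rise before it falls, conclude only that translation inhibition affected signaling.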